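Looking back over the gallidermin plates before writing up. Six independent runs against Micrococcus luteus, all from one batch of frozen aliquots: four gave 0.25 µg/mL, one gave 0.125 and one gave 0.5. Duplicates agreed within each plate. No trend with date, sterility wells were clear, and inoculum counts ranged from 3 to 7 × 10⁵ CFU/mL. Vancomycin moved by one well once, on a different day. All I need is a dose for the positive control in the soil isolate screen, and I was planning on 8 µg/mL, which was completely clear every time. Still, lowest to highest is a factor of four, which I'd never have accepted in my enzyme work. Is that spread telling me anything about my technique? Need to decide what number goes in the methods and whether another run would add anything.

Nothing here points to a problem with my technique. Broth microdilution is normally reproducible to one twofold dilution either side of the mode, and all six runs fall within that. The factor of four is just one well up and one well down. Unlike an enzyme rate, an MIC is a threshold read in doubling steps, so a small difference in growth can move it a whole well. The agreeing duplicates, acceptable inocula and lack of drift all fit a healthy assay, as does the single vancomycin shift.

I'll report 0.25 µg/mL, which is both the mode and the median. The methods can read: "The modal MIC of gallidermin against Micrococcus luteus was 0.25 µg/mL (range 0.125 to 0.5 µg/mL; six independent experiments, each in duplicate). Gallidermin at 8 µg/mL served as the positive control."

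That dose stays. It is 32 times the modal MIC and 16 times the highest, so ordinary variation won't make the control fail. The same margin means it could hide a partial loss of potency, so I'll keep using a freshly thawed aliquot each time and repeat the dilution series when I change batches.

A seventh run wouldn't change either the reported value or the dose. I can write this up and start the screen.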